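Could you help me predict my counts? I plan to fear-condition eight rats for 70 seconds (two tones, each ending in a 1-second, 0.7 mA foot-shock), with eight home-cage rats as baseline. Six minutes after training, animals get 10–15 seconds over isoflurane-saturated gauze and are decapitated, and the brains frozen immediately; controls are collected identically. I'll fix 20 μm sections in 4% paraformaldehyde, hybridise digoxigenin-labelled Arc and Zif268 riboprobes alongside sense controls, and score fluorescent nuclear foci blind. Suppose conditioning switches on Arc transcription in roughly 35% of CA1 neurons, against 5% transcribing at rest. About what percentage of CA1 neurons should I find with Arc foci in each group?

Let's follow the Arc RNA. Nascent transcripts become visible at the gene within about two minutes of activation, and the foci fade by roughly fifteen minutes as the message moves into the cytoplasm. We collect about six to seven and a half minutes after the inducing events, comfortably inside that window.

Could isoflurane erase the signal? It would have to clear RNA already at the locus within 10–15 seconds. Even if transcription stopped instantly, processing and export take minutes, so we lose very little. Could collection create foci instead? That also takes a minute or two, so prompt removal from the cage and freezing leave little opportunity, and the controls share the same handling.

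Freezing and fixation then hold the RNA in place. Sectioning can leave a focus in the neighbouring slice, but at 20 μm we can avoid most of that loss by scoring whole neuronal nuclei in z-stacks. Since both probes carry digoxigenin, we read Arc and Zif268 on separate sections.

We should find Arc foci in about 35% of CA1 neurons in conditioned rats and about 5% in home-cage rats, perhaps slightly fewer through imperfect detection.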